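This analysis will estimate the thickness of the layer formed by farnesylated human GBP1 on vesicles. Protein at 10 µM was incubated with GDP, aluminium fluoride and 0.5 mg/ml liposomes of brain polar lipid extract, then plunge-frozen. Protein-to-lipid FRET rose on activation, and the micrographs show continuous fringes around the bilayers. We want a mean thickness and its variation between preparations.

We will treat the fringes as coats and measure them directly. Misidentification is a concern with plain Folch fraction I, where GBP1 mostly forms free discs and stacks despite the negative charge. Our vesicles are polar extract, which supports coating, and fluorescence agrees with the images. Because lipid preferences vary between laboratories, the analyst will check each batch's existing FRET record, but no reformulation is needed. Thickness will be measured perpendicular to the bilayer, from its outer surface to the fringe's edge, and reported as the mean and standard deviation across preparations.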